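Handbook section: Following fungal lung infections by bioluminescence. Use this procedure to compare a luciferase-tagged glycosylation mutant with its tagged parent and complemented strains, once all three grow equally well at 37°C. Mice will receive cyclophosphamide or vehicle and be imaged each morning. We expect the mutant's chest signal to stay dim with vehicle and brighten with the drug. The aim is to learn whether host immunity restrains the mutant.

Chest signal reflects living fungus, whatever limits it, and cyclophosphamide changes temperature as well as immunity. Mice approach 38°C nightly, and the drug cools them by about 1°C. A *Histoplasma pmt2* mutant grows normally at 37°C but barely on agar at 38°C, making cooling the likely cause of its rescue, although immunosuppression remains possible. Check other strains accordingly.

1. Before infecting, grow all three strains at 36, 37 and 38°C, probe-verified to ±0.2°C. Use agar spots alongside broth curves, because broth can understate the defect.
2. Divide mutant by parent growth rate in three or more independent runs, because heat slows the parent too. Look for a falling ratio that complementation corrects.
3. Record both groups' core temperatures day and night, before and throughout infection. Readings at imaging miss the peak and are lowered by anesthesia.
4. Subtract mean log10 mutant signal from mean log10 parent signal within each treatment. A smaller gap with drug shows rescue, but not its cause.

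Keep the immune interpretation when relative growth and viability hold across the recorded temperatures. Report a mutant that selectively fails at 38°C as probably limited by body heat.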